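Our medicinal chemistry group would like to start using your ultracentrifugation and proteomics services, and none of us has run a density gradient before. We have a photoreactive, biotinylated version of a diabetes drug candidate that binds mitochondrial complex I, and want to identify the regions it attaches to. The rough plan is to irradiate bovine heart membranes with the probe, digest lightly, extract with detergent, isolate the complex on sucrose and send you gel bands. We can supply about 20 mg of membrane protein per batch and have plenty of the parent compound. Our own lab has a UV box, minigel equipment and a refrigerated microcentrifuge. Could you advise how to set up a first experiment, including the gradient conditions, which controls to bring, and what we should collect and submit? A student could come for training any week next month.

We'd suggest a first run without the light digestion, to establish which subunits are labeled specifically. Digestion can then narrow down the region, with the undigested pattern as your reference. These are good starting conditions.

- Split one batch into four 5 mg samples: probe with UV, probe without UV, probe with UV plus a 50 to 100-fold excess of parent, and vehicle with UV. The last matters because mitochondria contain naturally biotinylated proteins, around 75 and 130 kDa.

- Check that the probe still inhibits complex I, then label at 1 to 2 mg protein/mL with probe at a few times its IC50, adding competitor first. Irradiate in a shallow layer on ice. Check your lamp, since diazirines and benzophenones need about 365 nm, and try 2, 10 and 30 minutes on small samples beforehand.

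- Pellet and wash twice with fatty-acid-free BSA, then once without. Bring the membranes on ice, or snap-frozen, for the ultracentrifuge steps.

- Extract at 5 mg/mL in 1% dodecyl maltoside (DDM) for 30 minutes on ice, and clarify at 100,000 g for 30 minutes.

- Load 0.5 mL per 12 mL gradient of 10 to 35% sucrose in 20 mM Tris, pH 7.5, 50 mM NaCl and 0.05% DDM. Start with about 150,000 g for 16 hours at 4 °C in a swinging-bucket rotor.

- Collect 0.5 mL fractions and keep the pellet. Locate complex I, about 1 MDa, by NADH:ferricyanide activity, and the label by streptavidin blot, blocking with BSA because milk contains biotin.

When you add digestion, blot every fraction and the pellet beside unfractionated digest, with and without parent. A nicked complex may shed a labeled piece in detergent yet sediment almost normally. Complex I may not do this, but if it does, sampling only the peak could miss your binding region.

Submit Coomassie bands matching the UV-dependent, competable signals anywhere in the gradient, plus the same positions from control lanes, cut with gloves and clean blades. Mass spectrometry will distinguish shed fragments from other proteins that bind your drug. Include gel and blot images and the probe's expected added mass. Bands often contain several subunits, and modified peptides are scarce, so save half of each pool for streptavidin enrichment.

Have the student run the labeling and blot pilot first, then propose three consecutive days next month for gradient training.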